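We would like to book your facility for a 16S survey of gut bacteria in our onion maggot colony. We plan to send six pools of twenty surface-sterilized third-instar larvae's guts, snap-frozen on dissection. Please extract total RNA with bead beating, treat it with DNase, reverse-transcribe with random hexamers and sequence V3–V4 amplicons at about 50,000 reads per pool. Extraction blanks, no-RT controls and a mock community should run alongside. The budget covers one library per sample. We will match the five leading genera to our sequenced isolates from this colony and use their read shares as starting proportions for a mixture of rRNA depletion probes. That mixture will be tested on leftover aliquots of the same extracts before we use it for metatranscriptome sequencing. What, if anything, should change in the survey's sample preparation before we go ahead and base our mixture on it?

The probes will have to remove rRNA molecules, so I want the survey to reflect each genus's contribution to the rRNA pool. A DNA survey could mislead here, because gene copy number and ribosome content are different things. You are starting from total RNA, though, so a genus rich in ribosomes should count for more, just as it will in the metatranscriptome.

I would next worry about designing the mixture on one preparation and using it on another, where tough cells might lyse differently or the larvae might carry another community. Bead beating and immediate freezing limit extraction and handling bias, and your test uses the very same extracts. Six pools will also show how much the leading genera vary. Residual DNA could distort the shares, but DNase and the no-RT controls cover that, while the blanks should expose reagent contaminants.

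That leaves the amplicon step. Reverse transcription and V3–V4 primers can favour some taxa, and 16S shares only approximate the 23S shares that the probes must also handle. I expect some error from both, but the mock community should reveal gross amplification bias, and probes are normally supplied in excess. You only need starting proportions, and the depletion trial will test them directly. A genus name alone would be a weak basis for probe sequences, but your sequenced isolates from this colony provide the rRNA genes beyond the amplicon.

The survey will not measure the fly's rRNA, which will probably dominate gut RNA and need its own probes in the eventual depletion. That doesn't alter how these samples should be prepared, since bacterial primers should still recover the bacterial proportions. About 50,000 reads per pool is ample for five leading genera, and I see no reason to spend your one library per sample on anything else.

I am confident that the preparation suits its purpose, and I would go ahead with it unchanged.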